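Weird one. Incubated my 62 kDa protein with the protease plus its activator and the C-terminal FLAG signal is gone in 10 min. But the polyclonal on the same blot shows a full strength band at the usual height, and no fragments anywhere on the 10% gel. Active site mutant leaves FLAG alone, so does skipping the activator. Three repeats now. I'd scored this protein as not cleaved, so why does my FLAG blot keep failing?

Your FLAG blot is almost certainly working, and I'd rescore the protein as cleaved. Loss that needs both the activator and an intact active site points to a cut in or near the tag. Removing 1 to 2 kDa would barely shift a 62 kDa band, the polyclonal would still bind, and the released peptide would run off a 10% gel.

To confirm, get intact masses of the active and mutant protease reactions, since the difference should locate the cut. A long run on a 7.5% gel with those samples side by side may also show a small shift. To see the peptide itself, put a single dye on a cysteine at the very C-terminus, remove free dye and scan a Tris-Tricine gel with the front still on it.

The cut could be in the tag or linker, so test untagged or N-terminally tagged protein by mass spectrometry before calling it a natural substrate.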